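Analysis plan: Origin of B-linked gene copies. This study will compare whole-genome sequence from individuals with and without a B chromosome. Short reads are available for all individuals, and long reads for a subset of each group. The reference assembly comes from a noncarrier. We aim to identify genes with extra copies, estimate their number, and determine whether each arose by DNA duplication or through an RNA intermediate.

We will assign an origin only when reads reveal the structure of the copy. Exon-only excess in short reads is insufficient, because complete duplicates produce it too when their introns have diverged beyond alignment.

Depth will be divided by each sample's genome-wide mean, and the carrier-to-noncarrier ratio R calculated separately for exons and introns. For single-copy diploid loci, exonic 2R − 2 will estimate the extra copies. Loci with poor noncarrier coverage will be flagged because their ratios are inflated.

Long reads will first undergo genomic alignment. Excess across the whole gene, with variants concentrated in introns, will indicate complete duplication. Candidate reads, including clipped and unmapped ones, will then undergo separate splice-aware alignment with GMAP, since genomic aligners can overlook retrocopies. Directly joined exons will count as support for retrotransposition.

An accepted structure must explain all alignments and recur among carriers. Other cases will be reported as exon amplification compatible with either origin. Misclassification rates are unknown, and the precedents come from one fish group, so we will inspect every candidate.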